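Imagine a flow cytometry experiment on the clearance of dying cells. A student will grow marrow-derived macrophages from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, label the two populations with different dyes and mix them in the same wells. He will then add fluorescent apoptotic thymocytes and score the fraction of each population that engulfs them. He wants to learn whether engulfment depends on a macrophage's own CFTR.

Question 1. Would equal uptake show that CFTR is unnecessary?

It would not. The strain's marrow-derived macrophages express the human CFTR intended to rescue its intestine, so both gates contain CFTR-expressing cells. Sharing a well equalizes assay conditions, but it supplies no CFTR-deficient population, however many events he records.

Question 2. How can he see what his cultures express?

Before mixing the differentiated cells, he should extract RNA from each population, treat it with DNase and run side-by-side RT-PCR with primers common to human and mouse CFTR. He should then sequence the products. Human sequence in the knockout proves expression as long as a reaction lacking reverse transcriptase is blank, which excludes contaminating transgene DNA. Genotyping and mouse-specific primers cannot detect this expression.

Question 3. Which cells should he try for the engulfment question?

He should try macrophages from Cftr-null, F508del or G551D lines confirmed to have no gut correction. An uptake defect is not guaranteed, but the transgene will no longer cloud the answer. Because full knockouts frequently die early from gut obstruction, he should run the first mixed cultures with only a handful of donors.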